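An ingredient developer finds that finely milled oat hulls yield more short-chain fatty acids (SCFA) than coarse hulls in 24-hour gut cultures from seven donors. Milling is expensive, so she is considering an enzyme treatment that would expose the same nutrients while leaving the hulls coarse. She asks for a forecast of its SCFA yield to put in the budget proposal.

Milling exposes nutrients and multiplies particles. Even inert particles can modestly increase SCFA, finer ones more so, including after 24 hours in 5% glucose. The enzyme would reproduce only the exposure, so, roughly,

forecast = fine-hull yield − physical gain from fineness.

Estimate that gain by culturing the same donors' communities with washed inert beads of both sizes at several masses, including zero. Supply equal glucose throughout, since starved cultures conceal the effect. Take the within-donor fine-minus-coarse difference at surface areas resembling the hulls'. Findings vary among laboratories, so confirm this gain before lowering the forecast.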